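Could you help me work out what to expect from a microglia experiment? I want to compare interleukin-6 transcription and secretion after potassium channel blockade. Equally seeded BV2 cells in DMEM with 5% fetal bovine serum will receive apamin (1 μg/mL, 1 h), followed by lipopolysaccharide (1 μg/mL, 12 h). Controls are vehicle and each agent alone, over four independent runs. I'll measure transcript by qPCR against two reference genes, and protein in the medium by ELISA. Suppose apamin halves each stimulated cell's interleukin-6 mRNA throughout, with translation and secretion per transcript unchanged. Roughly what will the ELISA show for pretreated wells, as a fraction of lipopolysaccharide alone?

Let's follow the message out into the medium. The ELISA measures interleukin-6 accumulated over 12 hours, which depends on cell number, transcripts per cell and output per transcript, less any losses. We have halved the second term throughout and fixed the third. Unstimulated BV2 cells release very little, and uptake or breakdown should remove a similar proportion in both groups, so we mainly need to consider cell number and the assay.

Could apamin leave us with fewer cells? Reference-normalized qPCR would largely hide that, while the ELISA would fall further. To move our answer from 0.5 to 0.4, we would need 20% fewer producing cells averaged over the incubation. Our dose is about 0.5 μM, ample to block sensitive SK channels, but apamin is a selective blocker without the membrane-lysing activity of melittin, its companion in bee venom. Thirteen hours also allows roughly one doubling at most, so modest growth slowing would barely register. A loss that large is unlikely, and a cell count at harvest would reveal it.

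Next we ask whether our sample suits the assay. Sandwich ELISAs are built around recombinant cytokine in buffer and validated on fluids such as culture supernatant. They rely on a soluble analyte, accessible epitopes and a tolerable matrix. We have ordinary secreted mouse interleukin-6 in the same 5% serum in every well, and no reason to expect apamin to bind it or the antibodies. This much lipopolysaccharide could push neat samples above the standard curve and compress the difference, but routine dilution handles that.

So we should expect pretreated wells to read about 0.5 times lipopolysaccharide alone, with vehicle and apamin alone near baseline. We should use a mouse-specific kit, keep medium volumes equal, and take the ratio from interpolated concentrations within each run.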